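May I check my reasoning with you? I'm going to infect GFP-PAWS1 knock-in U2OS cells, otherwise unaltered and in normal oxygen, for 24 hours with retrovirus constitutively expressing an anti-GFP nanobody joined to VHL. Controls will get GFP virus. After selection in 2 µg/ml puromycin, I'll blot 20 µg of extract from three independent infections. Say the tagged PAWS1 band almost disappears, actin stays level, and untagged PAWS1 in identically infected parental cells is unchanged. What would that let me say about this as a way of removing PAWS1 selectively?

Let's draw the chain: the nanobody binds GFP, VHL recruits the Cullin 2 ligase, and tagged PAWS1 goes to the proteasome. Level actin argues against poor loading or general protein loss. Unchanged PAWS1 in parental cells shows that infection, selection and the fusion do not lower it without the tag.

Could extra VHL disturb HIF1α? In normal oxygen, HIF1α is already destroyed rapidly, so more VHL has little left to remove. To raise it, the fusion would have to tie up most of the ligase machinery while failing to recognise HIF1α itself. Since it contains VHL and is evidently active, we would expect little change, and a change would not explain tag-dependent loss anyway.

Could the nanobody simply hide the band? It should come off in a denaturing gel, so we can dismiss that too.

We can therefore say that the fusion removes most GFP-PAWS1 efficiently and in a tag-dependent way, which supports its use for selective depletion in these cells. We have not shown selectivity across the whole proteome, since binding partners could be lost too, and the method requires the knock-in. If we also want to establish the route, recovery with MLN4924 or a proteasome inhibitor would do so.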